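Dear student,

Give green fluorescent protein a membrane anchor, and it gathers into spots in yeast whose sphingolipid synthesis is disrupted. The membrane-binding protein α-synuclein does likewise, and beside soluble controls its spots look special. Yet these cells mishandle membrane-targeted proteins generally, which only a control sent to the same place reveals.

Whenever a control escapes the burden that the test material imposes, ordinary consequences of that burden pass for specific ones. Now to your proposal.

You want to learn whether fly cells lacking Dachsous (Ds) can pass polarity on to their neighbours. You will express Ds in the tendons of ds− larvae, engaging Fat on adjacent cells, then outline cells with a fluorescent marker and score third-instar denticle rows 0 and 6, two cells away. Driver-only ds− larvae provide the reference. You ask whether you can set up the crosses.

Your reference animals make no driven protein, so, like the yeast with soluble controls, they are spared more than the interaction you care about. Your distant denticles correspond to the spots: a real change that need not be a specific one. You could announce a relay that isn't there.

Those rows do shift weakly when Ds is expressed in larvae without Fat, although signalling is impossible and the adjacent rows show no clear response. The cause is unknown, so don't borrow the yeast's explanation.

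Please add ft− larvae with the same driver and construct. Because this control changes the host, and the two mutants differ to begin with, add driver-only ft− larvae too. Start with five or more per genotype, scored blind. Measure each expressing group against its own baseline, and claim relay only if the ds− shift toward the tendon exceeds the ft− shift and the intervening row also responds.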